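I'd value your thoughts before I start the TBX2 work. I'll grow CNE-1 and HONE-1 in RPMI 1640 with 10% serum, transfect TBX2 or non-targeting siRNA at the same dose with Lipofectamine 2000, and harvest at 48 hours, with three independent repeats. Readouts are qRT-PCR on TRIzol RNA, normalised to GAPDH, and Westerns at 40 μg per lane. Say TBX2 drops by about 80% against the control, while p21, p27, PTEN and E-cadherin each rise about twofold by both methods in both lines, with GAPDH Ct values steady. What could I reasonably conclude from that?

The signal begins in transfected cells, where lipid and duplex RNA can cause stress and raise p21 in particular. However, the non-targeting control receives the same lipid and RNA dose, so shared stress is already in the baseline. Explaining the result would require the TBX2 duplex to provoke enough extra stress to double all four genes in both lines, which is unlikely. Sequence-specific off-target silencing remains possible, and a second independent siRNA or a rescue would address it.

During extraction and measurement, general losses should affect targets and reference alike. A halving of GAPDH could create an apparent twofold rise, but would shift its Ct by about one cycle at equal RNA input. The steady Ct values and agreement with equally loaded Westerns argue against that.

The reasonable conclusion is that TBX2 knockdown raises p21, p27, PTEN and E-cadherin mRNA and protein about twofold in both lines, consistent with TBX2 normally restraining their expression. The data do not establish direct promoter repression, because some changes at 48 hours could follow from slowed cycling or from one another. That claim would need binding and reporter evidence, while effects on growth or invasion would need functional assays.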